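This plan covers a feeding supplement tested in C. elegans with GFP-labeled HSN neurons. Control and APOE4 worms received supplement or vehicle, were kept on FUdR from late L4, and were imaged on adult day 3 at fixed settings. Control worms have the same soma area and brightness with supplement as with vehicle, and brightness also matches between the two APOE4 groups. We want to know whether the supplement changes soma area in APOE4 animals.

Soma measurements mislead when an intervention changes the cell's appearance by itself. Deleting ptl-1, for example, makes the labeled soma look larger and dimmer without increasing internal hatching. Rescue by that deletion is therefore better judged from kinks and hooks in the proximal axon, checked against egg-laying failure.

Our supplement leaves control somas unchanged, and the groups being compared are equally bright. That confound is absent, so we will measure area in the ordinary way.

1. We will code the filenames to hide genotype and treatment.
2. We will outline one soma per worm in its sharpest plane, using the same boundary rule throughout.
3. We will convert pixel counts to square micrometers and plot the values for all four groups.
4. We will compare supplemented and vehicle-treated APOE4 worms in a linear model that accounts for plate and batch, reporting the difference with its 95% confidence interval.

The conclusion will concern soma area, as the question does. A later claim about improved egg laying would need behavioral data.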